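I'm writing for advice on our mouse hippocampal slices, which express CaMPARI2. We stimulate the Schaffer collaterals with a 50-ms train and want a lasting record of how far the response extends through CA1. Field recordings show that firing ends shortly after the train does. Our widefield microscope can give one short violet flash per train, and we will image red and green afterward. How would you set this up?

A quick map made by flashing right after each train could understate how far the response extends. Convertibility can keep rising after firing ends, so even a 250-ms wait may leave active tissue faintly and erratically marked.

Plan on 250-ms flashes at 405 nm, beginning 500-750 ms after each train starts. This window is borrowed from fish, and findings differ among laboratories, so test 250, 500, 750 and 1,000 ms in separate slices. Select the delay that most reliably raises red/green in a predefined CA1 area over controls flashed just before each train.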